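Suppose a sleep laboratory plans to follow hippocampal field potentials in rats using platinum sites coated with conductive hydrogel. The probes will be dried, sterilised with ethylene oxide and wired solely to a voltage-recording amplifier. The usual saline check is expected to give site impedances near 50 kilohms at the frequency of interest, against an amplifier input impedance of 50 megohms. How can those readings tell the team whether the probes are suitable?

Start with how the signal reaches the amplifier. Assume that the tissue acts as a voltage source V, and that cable capacitance is negligible. The electrode impedance Ze and amplifier impedance Za then lie in series, so the recorded voltage is

Vrec = V × Za / (Za + Ze).

When Za is much larger than Ze, the fractional error is approximately |Ze| / |Za|. The expected readings give 50,000 / 50,000,000, or about 0.1%.

Stimulation would add a second condition: current times phase width, divided by site area, must stay below the charge injection limit. For hydrogel-coated platinum, that limit is lower after drying and ethylene oxide exposure, so a stimulating probe needs it measured once sterilised and fully rehydrated.

These sites, however, connect only to a recording amplifier. They deliver no pulses, which makes the injected charge zero, and a reduced limit cannot make their use unsafe. The team should run its ordinary impedance check and accept the sites whose impedance is small beside the amplifier's.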